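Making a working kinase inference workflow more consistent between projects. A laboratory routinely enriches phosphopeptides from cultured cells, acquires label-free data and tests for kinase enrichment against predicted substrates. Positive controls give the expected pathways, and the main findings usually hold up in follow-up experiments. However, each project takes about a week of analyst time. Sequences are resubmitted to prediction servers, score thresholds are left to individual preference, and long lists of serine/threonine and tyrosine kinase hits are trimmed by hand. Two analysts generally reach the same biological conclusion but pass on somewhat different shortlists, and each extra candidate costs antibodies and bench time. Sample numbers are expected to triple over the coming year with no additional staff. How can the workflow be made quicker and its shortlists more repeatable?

Turn the existing workflow into one scripted pipeline with stored predictions, fixed thresholds and a written shortlisting rule. The biology already holds up, so the gain lies in removing repeated work and individual choices.

1. Score sites once. Precompute unfiltered predictions against a fixed proteome release, or cache them by sequence window and submit only new sites. A local predictor such as the Kinase Library package avoids server queues, but benchmark it before switching.

2. Fix the settings in a versioned configuration file. Reasonable starting points are localisation probability of at least 0.75, the 90th prediction percentile for the Kinase Library, five measured substrates per kinase and 5% FDR, with each experiment's quantified sites as background.

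3. Test serine/threonine and tyrosine kinases separately. Ordinary enrichment yields few tyrosine sites, so the pipeline should report insufficient coverage when appropriate. For each predictor and class, compare low, medium and high stringency once, and keep the cutoff with the least overlap between substrate sets and acceptable coverage. Stricter usually separates kinases better, but start GPS 5.0 tyrosine kinases at low stringency (15% false-positive rate). Their overlap rises with tightening, possibly because top scores concentrate on the same well-studied sites.

4. Automate the trimming. Have both analysts write down their reasons for discarding hits and encode those. Flag kinases not expressed in the cell line, and group those sharing more than about half their supporting sites, even across families, so that one signal prompts one follow-up.

5. Cap the shortlist at three to five groups. Rank by effect size and stability under resampling, using curated substrates and regulatory sites to break ties. Allow one discretionary addition with a recorded reason.

6. Validate on past projects. Tune on a few, then check on the others that confirmed kinases survive and failed candidates decline. If true hits disappear, find which filter removed them before loosening everything.

Start with the cache and shared settings, which should give the quickest return. Have each run produce a standard report with control results, supporting sites and software versions, and update databases only on a schedule, rerunning the benchmark each time. If nobody can maintain code, a shared prediction table and locked spreadsheet template will provide much of the consistency.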